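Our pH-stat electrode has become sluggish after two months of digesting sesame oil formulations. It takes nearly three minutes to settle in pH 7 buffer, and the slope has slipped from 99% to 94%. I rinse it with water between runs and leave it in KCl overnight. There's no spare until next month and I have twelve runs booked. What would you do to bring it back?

It's most likely oil coating the bulb and junction, which water won't remove. A 94% slope is still usable, but the lag will make the titrator overshoot.

1. Soak the tip in warm, dilute detergent for 15 minutes, rinse briefly with ethanol, then with water. Don't scrub.
2. If it's still slow, remove pancreatin protein with 1% pepsin in 0.1 M HCl for an hour.
3. Replace the electrolyte if refillable, soak overnight in 3 M KCl and recalibrate, aiming for at least 95% and settling within a minute.

If readings drift or shift with stirring, soak the junction in warm KCl to unblock it. Failing that, borrow an electrode, since lag distorts early digestion rates. Wash with detergent between your twelve runs, and keep the fill hole open while measuring.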